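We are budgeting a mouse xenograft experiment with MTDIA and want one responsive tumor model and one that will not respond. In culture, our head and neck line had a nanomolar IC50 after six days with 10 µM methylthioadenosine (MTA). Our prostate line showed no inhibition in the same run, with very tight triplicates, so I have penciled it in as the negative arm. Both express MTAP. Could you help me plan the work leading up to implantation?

Run the prostate line through at least 12 days of treatment with added MTA before you order mice for that arm. A line that looks untouched on day 6 can have a nanomolar IC50 a week later, so your intended negative model could respond during weeks of dosing. Your triplicates show precision, and the other line shows that the drug works, but neither establishes adequate exposure. Prostate cells, with their high polyamine production, deserve particular patience.

1. Set up both lines with a wide dilution series beginning near 1 nM. Run it at 0, 10 and 20 µM MTA, each with its own drug-free control. Include the higher level because doubling MTA can lower the IC50 by orders of magnitude.
2. Supply fresh medium containing both compounds every second day.
3. On days 4, 8 and 12, count viable cells in a small sample and move the remainder to larger flasks so that crowding never limits the controls.
4. Adjust totals for the cells removed, then calculate treated total divided by matching MTA-only total. Read the absolute IC50 where this equals 0.5.
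5. Keep going beyond day 12 if that value is still declining. Rerun conflicting measurements, which can occur midway through the course.
6. Record every IC50 with its day and MTA level, and then assign the arms. If the prostate curve stays flat throughout, it is a reasonable negative candidate. If it responds late, treat it as a second sensitive model and qualify another comparator in the same way.

You could also blot for MTAP around day 4. An increase would hint at early compensation, but the link is only correlative and cannot replace the counts. Evidence connecting these culture results to tumor response is thin, so confirm your chosen comparator in a small animal pilot.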